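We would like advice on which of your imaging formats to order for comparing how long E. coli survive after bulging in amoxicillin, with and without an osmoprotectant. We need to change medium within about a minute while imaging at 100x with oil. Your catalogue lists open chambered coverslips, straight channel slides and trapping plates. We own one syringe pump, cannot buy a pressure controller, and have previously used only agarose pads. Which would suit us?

Order the straight channel slides with a #1.5 coverslip bottom, which suits your 100x oil objective and works with one syringe pump. Choose a channel holding roughly 30 µL or less, ideally with uncoated glass so that you can apply your own adhesive coating.

Connect the pump to the outlet and run it in withdrawal, drawing from a small open reservoir at the inlet. To switch medium, pipette the reservoir almost empty and refill it, never letting air into the channel. This avoids both syringe changes and the delay of long tubing. For a 30 µL channel, start at 200 to 300 µL/min for the switch, then drop to 10 to 20 µL/min. Check the exchange with dye at the glass surface, where it is slowest. If your pump only pushes, fit a three-way valve close to the inlet and inject the new medium gently by hand.

The main change from pads is that cells must be stuck down. Coat with 0.01% poly-L-lysine for 15 to 30 minutes, rinse well, let exponential cells attach for ten minutes in dilute or minimal medium, and flush away loose ones. Polylysine can stress the envelope, so confirm normal growth before adding drug, and try chitosan if growth or attachment is poor.

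For the osmoprotectant, 0.3 M sucrose is a reasonable start. Keep amoxicillin constant across the switch, prewarm both media, and give controls an identical switch and flow without sucrose. Your pad data cannot serve as this control, because even gentle flow can detach bulges, which stop growing and persist, mimicking protection. How much this matters in your channel needs checking, so score bulge detachment as its own outcome, follow the parent cell separately, and show lifetimes with and without detached bulges. Record cells that wash away as lost to follow-up, since counting them as lysed would shorten apparent survival.

Open chambered coverslips are a cheaper choice if you need only one change and can pipette gently, although focus shifts and cell loss are more likely. Trapping plates retain cells best, but generally need a pressure controller and can squeeze bulges, so we wouldn't choose them for your setup. Start with a small pack of channel slides and check that cells stay on the glass and keep their bulges through a switch before ordering more. If bulges come off, reduce the flow.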